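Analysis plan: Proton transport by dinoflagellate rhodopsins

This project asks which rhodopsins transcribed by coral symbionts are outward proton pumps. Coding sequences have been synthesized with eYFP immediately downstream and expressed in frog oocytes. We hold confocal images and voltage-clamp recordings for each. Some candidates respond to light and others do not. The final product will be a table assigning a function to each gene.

A photocurrent arises only when a rhodopsin both reaches the plasma membrane and works there. An empty trace can therefore reflect inactivity, poor delivery or interference from a C-terminal tag. Small epitopes can also interfere, and images cannot establish function. Candidates with clear currents will keep their constructs. All others will remain undetermined while we complete these steps.

1. We will prepare two additional forms, which is the decisive safeguard against false negatives. The first will be untagged and end at its natural C terminus. The second will contain, in order, rat gastric H+/K+-ATPase β-subunit residues 1–105, the first ten residues of Coccomyxa rhodopsin, the candidate minus any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal. Both are required because tag removal leaves delivery problems unsolved.

2. These forms, the original fusion and a known pump will share oocyte batches. Each oocyte will receive about 30 ng of cRNA and spend two to three days at 16°C in 1 µM all-trans-retinal. Light responses will be recorded from −120 to +30 mV.

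3. Current restored by tag removal alone will implicate the tag. If the leader raises both surface fluorescence and current, we will consider delivery the probable limitation.

4. Assignment as a proton pump will require current that survives replacement of sodium with N-methyl-D-glucamine and chloride with aspartate. It must stay outward, declining at negative voltages and with external acidity across roughly pH 5.6–8.8. Reversal will prompt resequencing, since one substitution at the conserved helix III arginine can create a proton channel.

5. Candidates silent in every form will proceed, untagged, to an independent assay.

The redesign rests on essentially one protein, and many rhodopsins tolerate direct fusions. We will therefore report outcomes separately for each construct.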